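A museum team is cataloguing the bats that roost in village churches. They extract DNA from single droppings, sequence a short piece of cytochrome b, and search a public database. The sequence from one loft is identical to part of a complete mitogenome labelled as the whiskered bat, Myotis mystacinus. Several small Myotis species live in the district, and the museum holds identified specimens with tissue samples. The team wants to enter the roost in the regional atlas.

**1. What should the team do before entering the name?**

They should verify that the matching stretch of the mitogenome groups with independently identified whiskered bats. This means aligning just that fragment from the hit, the dropping and several vouchers per candidate species, then building a bootstrapped maximum-likelihood tree. References that land outside their named species are withheld pending verification.

**2. Why is an identical sequence with no close rival insufficient?**

Identity shows that two sequences agree, but it cannot test the label. Even whole mitogenomes mislead, as with the tick record JN248424.2, which is named Ixodes ricinus yet matches I. acuminatus at 16S. A rival hit may be absent simply because the true species lacks a correctly named sequence. The team must list all plausible bats, including synonyms, check coverage of this fragment, and sequence museum specimens to fill gaps.

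**3. When is the identification ready for the atlas?**

It is ready when the verified references, a second marker and any available morphology agree. Until then, it stays provisional and the sample is retained. If the candidates share mitochondria, nuclear evidence is required.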